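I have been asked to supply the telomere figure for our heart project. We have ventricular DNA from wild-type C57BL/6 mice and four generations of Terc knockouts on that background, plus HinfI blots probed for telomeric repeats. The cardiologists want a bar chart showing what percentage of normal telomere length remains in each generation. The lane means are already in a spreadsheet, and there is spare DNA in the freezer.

Ordinarily I would divide each knockout mean by the wild-type mean, but that would overstate what remains. Both numbers contain something like 10 kb of subtelomere that HinfI leaves attached. A shared offset cancels in a subtraction, but it pulls a ratio toward 100%.

So I need that offset, S. The probe sees only repeats, which means I can extrapolate to the fragment length at zero signal. I'll measure the digests fluorometrically and run equal amounts from every generation on one pulsed-field gel, adding a constant-field 0.7% gel to catch small fragments in the shorter samples. Using background-subtracted intensity OD at each length L, I'll compute I = ΣOD and M = ΣOD/Σ(OD/L), then fit M = S + kI separately for each gel.

Each bar becomes 100 × (knockout M − S)/(wild-type M − S), with the intercept's uncertainty carried through.

I should check that the fits are straight and agree, since uneven loading or interstitial repeats could mislead me. If the last generation sits close to S, I'll request nanopore sequencing for it.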